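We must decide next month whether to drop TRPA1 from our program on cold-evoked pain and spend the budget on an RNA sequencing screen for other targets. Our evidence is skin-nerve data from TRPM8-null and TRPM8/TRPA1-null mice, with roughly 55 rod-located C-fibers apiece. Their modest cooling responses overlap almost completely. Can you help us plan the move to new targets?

Postpone that decision, because the overlap may reflect sampling. With 55 units, you could miss a strongly cold-driven class comprising about 5% of fibers, mechanosensitive or otherwise, and it might depend on TRPA1.

In both lines and wild types, warm the bath to 33–35°C and locate additional units by holding ice just off the corium. Cover at least 100 filaments each, then characterize the hits with controlled cooling. Retain the rod data for prevalence. If strong responders disappear only in double knockouts, treat that as provisional and test an antagonist before choosing your target.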